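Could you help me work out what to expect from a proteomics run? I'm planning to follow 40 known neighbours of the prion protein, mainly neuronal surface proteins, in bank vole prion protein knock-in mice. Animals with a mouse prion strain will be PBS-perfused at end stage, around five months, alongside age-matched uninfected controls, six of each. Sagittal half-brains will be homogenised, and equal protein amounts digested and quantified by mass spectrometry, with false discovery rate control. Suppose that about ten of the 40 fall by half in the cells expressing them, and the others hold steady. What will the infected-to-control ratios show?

Let's start with what we measure, which is each protein's share of total brain protein. If neurons die and glia expand, every neuronal protein loses some share. To mimic a halving, though, we would need to lose about half the neuronal contribution across the whole half-brain. End-stage mouse prion disease brings marked gliosis and synaptic damage, but severe neuronal loss is regional, and much neuronal material remains. A rough estimate for the general drop is 5 to 20%. That would also affect the steady neuronal proteins, preserving the twofold gap between our groups.

Could glia mask a real fall? For a protein they also make, increased glial numbers could pull the ratio upwards. Our panel is mainly neuronal, so this should affect only a few members.

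We should therefore see about ten proteins at roughly 0.4 to 0.5 and the other thirty at roughly 0.8 to 1.0, with the occasional glial protein higher. Six mice per group should resolve the halving for well-quantified proteins. Some small decreases may also reach significance, so we would compare them with general neuronal markers in the same run before calling them selective.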